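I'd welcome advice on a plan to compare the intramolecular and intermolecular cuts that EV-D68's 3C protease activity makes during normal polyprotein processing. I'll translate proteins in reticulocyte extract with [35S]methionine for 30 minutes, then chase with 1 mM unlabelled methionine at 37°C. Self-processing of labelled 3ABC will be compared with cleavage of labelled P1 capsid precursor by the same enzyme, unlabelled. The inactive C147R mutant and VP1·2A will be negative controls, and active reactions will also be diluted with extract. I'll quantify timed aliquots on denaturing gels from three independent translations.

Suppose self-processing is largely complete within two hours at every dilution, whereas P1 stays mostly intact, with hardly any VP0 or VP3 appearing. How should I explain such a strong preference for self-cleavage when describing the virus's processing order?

Processing that is insensitive to dilution supports intramolecular cleavage and shows that 3ABC is active. Comparing it with P1 cleavage, however, assumes that 3ABC represents the enzyme that normally cuts the capsid precursor.

In enteroviruses, efficient P1 processing is generally performed by 3CD. The 3D portion strongly improves capsid substrate recognition, particularly at the VP0–VP3 junction. Neither 3ABC nor the 3C released from it contains that portion. The exact dependence in EV-D68 needs measuring, but it is likely large enough to explain nearly absent VP0 and VP3. The negative controls cannot reveal this mismatch.

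Enzyme concentration adds a second bias. Translation extract supplies little protease compared with sites of replication in infected cells, which slows intermolecular cleavage while leaving self-cleavage unaffected.

The result therefore should not be described as a viral preference for self-cleavage, or as evidence that P1 is processed late. The likeliest reading is that 3ABC self-processes but is a poor protease for P1. The comparison should be repeated with matched amounts of 3CD and 3ABC on P1, including a nonstructural substrate such as labelled inactive 3ABC to assess other intermolecular cuts. Efficient P1 cleavage by 3CD would confirm that the apparent preference arose largely from the construct chosen.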